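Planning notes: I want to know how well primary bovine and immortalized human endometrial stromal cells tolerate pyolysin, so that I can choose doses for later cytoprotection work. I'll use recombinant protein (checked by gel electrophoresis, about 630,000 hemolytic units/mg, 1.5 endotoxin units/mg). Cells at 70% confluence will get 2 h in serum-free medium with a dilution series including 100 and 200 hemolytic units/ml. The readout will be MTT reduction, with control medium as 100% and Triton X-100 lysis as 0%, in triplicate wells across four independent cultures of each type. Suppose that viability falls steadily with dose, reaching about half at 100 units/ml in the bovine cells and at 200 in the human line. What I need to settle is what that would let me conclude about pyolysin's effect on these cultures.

I could conclude that pyolysin damages both cultures in a dose-dependent way within 2 h, and that the human line needs about twice the concentration for the same loss of MTT-measured viability. That comparison applies to these two cultures, rather than to cattle and humans generally.

Could something else in the recombinant preparation, particularly endotoxin, be responsible? At 630,000 hemolytic units/mg, 200 units/ml is only about 0.3 µg/ml of protein. With 1.5 endotoxin units/mg, that brings in about 0.0005 endotoxin units/ml, or roughly 0.05 pg/ml. This is orders of magnitude below the concentrations normally used to provoke even an inflammatory response in stromal cells, and endotoxin would not be expected to halve their viability in 2 h at those concentrations either. Any minor protein missed on the gel would be present at nanograms per ml and would have to be extraordinarily potent and fast. Rapid damage, on the other hand, is just what I expect from a cholesterol-dependent pore-forming protein at these hemolytic activities. I can attribute the effect to pyolysin.

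For the cytoprotection work, I'll use 100 units/ml for the bovine cells and 200 units/ml for the human line, keeping the same confluence and 2 h serum-free exposure. Both doses sit near the middle of their curves, leaving room to detect either protection or increased sensitivity.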